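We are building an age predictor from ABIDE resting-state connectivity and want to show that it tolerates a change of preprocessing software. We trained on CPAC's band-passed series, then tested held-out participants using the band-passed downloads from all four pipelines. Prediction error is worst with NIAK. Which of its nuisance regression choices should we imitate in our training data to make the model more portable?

Hold off on imitating any, because your test also changes filtering. In ABIDE, NIAK's nominally band-passed series equal its unfiltered series, whereas the other pipelines' filters took effect. Confirm this in your copies by subtracting each pipeline's two variants, looking for all zeros, and checking spectra for attenuation above 0.1 Hz with each site's repetition time. Then filter all the unfiltered series identically, retrain and retest on the same split. A large disadvantage will probably persist. Use that remaining gap to test nuisance regression choices one at a time.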